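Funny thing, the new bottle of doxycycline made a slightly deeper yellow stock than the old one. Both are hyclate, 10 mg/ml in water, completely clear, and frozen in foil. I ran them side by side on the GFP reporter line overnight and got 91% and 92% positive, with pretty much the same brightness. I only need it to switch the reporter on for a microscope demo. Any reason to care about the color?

No, go ahead and use it. Doxycycline hyclate is naturally yellow, and small differences in shade between lots are normal. Your side-by-side test answers the question that matters: 91% and 92% positive at the same brightness is effectively the same result.

For the demo, use the concentration and overnight induction you just tested. A few things will help on the day:

- Add the doxycycline the day before, and leave one well uninduced so people can see the off and on states at the same exposure.
- Plate the cells so they will be about 50 to 70% confluent, which makes them easier to see and focus on.
- If the background looks hazy, switch to phenol red-free imaging medium just before viewing. The GFP will last for hours, even without doxycycline in that medium.
- Find your field in transmitted light and close the fluorescence shutter between viewers to limit bleaching.

Keep storing the stock as you are, frozen in foil, ideally in small aliquots to avoid repeated thawing. I would only replace an aliquot if it turned distinctly brown, developed a precipitate that wouldn't redissolve, or began inducing poorly. A clear stock that is slightly yellower and works just as well needs no further testing.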